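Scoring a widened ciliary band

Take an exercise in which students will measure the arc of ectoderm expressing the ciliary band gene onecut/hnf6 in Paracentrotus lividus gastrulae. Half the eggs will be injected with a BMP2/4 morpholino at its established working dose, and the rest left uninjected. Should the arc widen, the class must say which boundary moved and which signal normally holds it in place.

The ciliary band is confined by Nodal ventrally and BMP dorsally, so its width reflects both signals. This complicates scoring when smad6 mRNA is used to inhibit BMP. In P. lividus, concentrations exceeding about 220 µg/ml silence Nodal targets as well, and onecut/hnf6 appears all around the ectoderm.

This exercise uses a BMP2/4 morpholino, which leaves the ventral territory intact in this species. The usual interpretation therefore holds. Measure the arcs, subtract the control mean, and attribute the increase to dorsal expansion following BMP loss.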